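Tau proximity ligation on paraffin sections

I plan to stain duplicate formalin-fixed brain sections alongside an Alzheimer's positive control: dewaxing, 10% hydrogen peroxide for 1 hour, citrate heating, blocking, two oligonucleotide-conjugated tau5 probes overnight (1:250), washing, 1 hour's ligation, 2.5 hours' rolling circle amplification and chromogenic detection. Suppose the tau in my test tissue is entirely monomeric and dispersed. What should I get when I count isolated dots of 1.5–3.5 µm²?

The important detail is that both probes carry the same monoclonal antibody. Tau5 recognises a single epitope that occurs once in each tau molecule, so a monomer can hold one probe or the other, but not both. Making a circular template for amplification requires the two different probes to sit within a few tens of nanometres of each other, which here means at least two neighbouring tau molecules.

Could separate monomers be that close by chance? That would matter if they were densely packed, for example along microtubules or within a condensate, because fixation would hold them together. You have specified dispersed tau, however, so such pairs should be uncommon. Unbound probes are washed away before ligation, and the long amplification enlarges the product from existing circles without making a lone probe into a template.

You should therefore count few or no dots in the 1.5–3.5 µm² range, with both duplicates close to background. An occasional dot from chance proximity or nonspecific binding would be unsurprising. This is true even if ordinary tau immunostaining of the same tissue is strong.

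The Alzheimer's section should show plentiful signal, with discrete dots and probably confluent staining over tangles that your size window will exclude. That result confirms that retrieval, ligation and detection worked, so the nearly blank test sections can be read as having no detectable tau multimers.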